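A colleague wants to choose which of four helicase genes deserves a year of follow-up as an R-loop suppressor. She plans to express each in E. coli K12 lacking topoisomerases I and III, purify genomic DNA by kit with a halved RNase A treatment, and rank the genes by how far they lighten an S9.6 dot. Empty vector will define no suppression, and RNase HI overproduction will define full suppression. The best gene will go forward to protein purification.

This ranking could send her after the wrong protein. Her empty-vector reference is the very condition in which carried-over double-stranded RNA gives an especially strong S9.6 signal. Overproducing RNase HI lowers that background along with real hybrids, so her scale mixes two quantities. A helicase might win merely by reducing the RNA that reaches the membrane.

She should rebuild the scale after digesting all six strains' DNA with RNase III. The advised procedure, not so far benchmarked against alternatives, starts with two 300 ng portions per preparation in RNase III buffer. Both receive 2 U of RNase III, and one also receives 0.8 μg of RNase HI. She should incubate them for 3 hours at 37°C, clean them by phenol/chloroform extraction and ethanol precipitation, and dot equal amounts on a shared membrane.

Each strain's hybrid score is its RNase III spot minus its double-digest spot. Both reference strains need this score too. I would approve protein purification for the gene that most reproducibly lowers it relative to empty vector.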